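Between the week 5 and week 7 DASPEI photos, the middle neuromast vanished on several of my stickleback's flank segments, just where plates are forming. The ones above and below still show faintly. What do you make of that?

My best bet is a real local change tied to plate formation. Plates develop around the lateral line neuromasts, and plated segments tend to end up with neuromasts above and below the midline, so the middle one may be getting displaced, covered or lost. But a missing DASPEI spot only shows that it isn't visibly labelled, and since the neighbours are faint, weak staining could have dropped it below detection. Repeating DASPEI on the same stickleback may itself make labelling unreliable, though this varies between labs and needs checking in your fish. If you also use calcein, glare from the new plate could hide it.

First compare unplated segments and head neuromasts in the same photos. If those dimmed too, suspect the stain. If only plated segments lost their middle spot, the cause is probably local. Check the week 5 spacing as well, in case a spot has moved.

Then restain with fresh DASPEI alongside a few siblings at the same plate stage that have never had either dye. Image promptly at higher magnification, and tilt the fish slightly. If the spot returns, it was a detection problem. If only the siblings stain well, suspect the earlier staining.

If the siblings also lack it beside bright neighbours, fix a few fish and examine them by confocal with phalloidin and DAPI, adding alizarin red for bone. An intact hair cell cluster means it is covered or not taking up dye, while no cluster supports loss or relocation. To help separate those last two, photograph the same segments in new, younger fish every two or three days, giving each DASPEI only once and ordering them by plate count.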